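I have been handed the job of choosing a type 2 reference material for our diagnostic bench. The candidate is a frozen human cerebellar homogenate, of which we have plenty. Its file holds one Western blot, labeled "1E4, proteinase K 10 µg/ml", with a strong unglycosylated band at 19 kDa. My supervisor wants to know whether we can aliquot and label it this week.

I cannot label it from that blot. My instinct says that gentle digestion could only leave longer fragments, but with 1E4 it can make type 1 read about 2 kDa too low. Abnormal PrP that is mostly protease-sensitive can mimic type 2 as well. This has been seen in very few brains, but a mislabeled standard would mislead every later run.

What I need to know is which band outlasts the enzyme. I will give equal portions 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, treat independently established type 1, type 2 and non-CJD tissue likewise, and blot with both 1E4 and 3F4. I will judge the candidate where those three give 21 kDa, 19 kDa and no signal, probably from 50 µg/ml upward.

It qualifies only if 19 kDa alone remains with both antibodies. A switch to 21 kDa points to type 1, two lasting bands suggest a mixture, and a vanishing signal supports neither type. Meanwhile, the box will say "type undetermined".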